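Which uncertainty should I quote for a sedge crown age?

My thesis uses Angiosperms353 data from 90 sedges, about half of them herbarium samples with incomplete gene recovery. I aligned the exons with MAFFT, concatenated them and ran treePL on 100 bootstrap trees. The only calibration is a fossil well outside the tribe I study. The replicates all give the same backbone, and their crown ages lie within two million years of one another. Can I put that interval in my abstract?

Check other alignments and filters first. Your replicates share one pipeline, and changing it can move ages by tens of percent through relative branch lengths, even with an identical backbone.

Add a codon-aware alignment. Cut both alignments at 15%, 50% and 80% gene recovery per sample, retaining the taxa spanning the crown and fossil nodes. Keeping the fossil fixed, redo branch lengths, smoothing cross-validation and bootstrap dating six times. Quote the resulting sensitivity range alongside your best-quality estimate. How commonly large shifts occur is poorly known, so measure yours.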